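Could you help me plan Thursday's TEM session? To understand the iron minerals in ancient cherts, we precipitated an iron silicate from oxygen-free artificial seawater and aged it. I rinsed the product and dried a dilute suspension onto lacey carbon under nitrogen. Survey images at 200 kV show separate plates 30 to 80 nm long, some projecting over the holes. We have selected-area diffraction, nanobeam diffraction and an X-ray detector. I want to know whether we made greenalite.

Find a plate standing edge-on over a hole and record its diffraction pattern straight away at low dose. That view can show both the 7.2 Å basal spacing and the roughly 23 Å superlattice, which together identify greenalite.

Similar plates enclosed in chert need extra work. There, quartz dominates the pattern and adds double-diffraction spots, so you first let the beam amorphize it. Your plates were dried onto carbon and have no quartz above or below them. Extra irradiation would only risk damaging them, so follow the ordinary procedure.

1. Calibrate the camera length with a standard such as gold. Make sure that spots 0.43 nm⁻¹ apart are resolved and clear of the beamstop.
2. If you need iron valence, measure it first or on separate plates with a defocused probe. Chemistry can change even while diffraction survives.
3. Search with a dim, spread beam, focus on nearby carbon, and blank the beam when idle.
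4. Tilt an isolated plate edge-on and record a selected-area pattern. Use a gentle nanobeam for small or crowded plates, avoiding a fully focused probe.
5. Take a second pattern at the same tilt to check stability. Fading indicates damage, and new reflections at 2.97 and 2.53 Å suggest decomposition to magnetite. If either occurs, reduce the dose and move to a fresh plate.
6. Convert each spot's reciprocal distance from the center to a spacing with d = 1/|g|, and index spacings and angles on several plates. Related layer silicates share the basal spacing, so try other edge-on orientations if the superlattice is missing.
7. Collect X-ray spectra last to confirm the composition.

Report greenalite if both periodicities appear and the composition agrees. With only the basal spacing, describe the product as a 7 Å iron layer silicate.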